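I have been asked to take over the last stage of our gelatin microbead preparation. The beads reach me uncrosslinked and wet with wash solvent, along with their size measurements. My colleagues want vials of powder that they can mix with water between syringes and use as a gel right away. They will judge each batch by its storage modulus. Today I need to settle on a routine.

Ordinarily I would pull a high vacuum at room temperature until the weight stopped falling, but that would leave these beads sluggish at absorbing water. My colleagues would be shearing them before they were ready to bond, and the gel would develop late. So I will spread them thinly in ventilated air at atmospheric pressure, allow 24 hours at 25 °C and about 25% relative humidity, and bottle them at steady mass. Any vials that have already been dried under vacuum will get a label saying, "Soak for one hour before mixing."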